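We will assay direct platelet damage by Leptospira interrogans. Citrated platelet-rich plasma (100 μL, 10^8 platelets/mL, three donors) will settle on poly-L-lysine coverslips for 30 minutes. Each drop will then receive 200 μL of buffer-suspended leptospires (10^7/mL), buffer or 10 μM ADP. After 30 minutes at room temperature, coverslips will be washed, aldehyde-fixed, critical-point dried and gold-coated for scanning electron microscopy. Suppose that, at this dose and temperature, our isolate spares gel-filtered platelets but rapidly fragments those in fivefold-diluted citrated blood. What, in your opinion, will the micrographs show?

The obvious reading is that an isolate which spares gel-filtered platelets does no direct damage at this dose, so platelets exposed to it should resemble the buffer controls.

However, fragmentation in diluted blood shows that something removed during platelet purification makes the bacteria destructive. Plasma is the leading candidate, and this protocol has no wash before the leptospires are added. Is enough left to matter? Adding 200 μL to a 100 μL drop leaves about one-third plasma. Blood is a little over half plasma, so a fivefold dilution contains roughly 11%. The coverslips therefore have about three times the plasma concentration of the condition that produced fragmentation. Even if the platelet count was adjusted by a threefold dilution in buffer, the two would be comparable.

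Citrate and room temperature offer no protection, since the damage in blood occurred under both, and 30 minutes should be ample for a rapid effect. The buffer control will not reveal the dependence either, because it contains plasma without bacteria, and damage requires both. The platelets could still be spared if the missing partner is a leukocyte or red cell, but rapid destruction in dilute blood fits more readily with soluble factors, such as antibody and complement.

I therefore expect the leptospire coverslips to show disrupted platelets, membrane fragments and debris, probably with fewer intact cells remaining attached. Buffer controls should be intact, with some spreading on poly-L-lysine, while ADP should produce intact, activated platelets with pseudopods and some clumping.

That damage would most likely be plasma-dependent and could not be called direct. To test direct action, use gel-filtered platelets, with a parallel set receiving the same donor's plasma. Damage restored by plasma would confirm the explanation.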